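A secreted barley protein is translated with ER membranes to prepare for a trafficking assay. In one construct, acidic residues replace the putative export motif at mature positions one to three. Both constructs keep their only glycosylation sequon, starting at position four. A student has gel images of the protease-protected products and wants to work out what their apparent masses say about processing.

Apparent mass equals mature chain, plus 2–3 kDa per glycan, plus 0.11 kDa per retained signal residue, plus any charge effect.

An intact sequon does not fix the glycan term. Wild type can be glycosylated despite adjacent co-translational receptor binding, while acidic replacements can prevent glycosylation without affecting cleavage, leaving the mutant one glycan lower.

Subtracting the apparent mass of each construct's own acceptor asparagine-to-glutamine version cancels the other terms. Zero therefore means no glycan. Acidic mutants differ and labs report mixed results, so confirm with Endo H, which shifts only glycosylated chains.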